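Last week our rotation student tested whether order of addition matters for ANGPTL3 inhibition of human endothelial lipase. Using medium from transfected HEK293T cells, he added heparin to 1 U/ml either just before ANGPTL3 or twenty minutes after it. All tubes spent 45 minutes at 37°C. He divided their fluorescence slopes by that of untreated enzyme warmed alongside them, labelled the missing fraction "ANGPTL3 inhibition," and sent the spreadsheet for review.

That column mixes two losses. Although heparin prevents further ANGPTL3 inhibition, it can also hasten the soluble enzyme's own inactivation. Over 45 warm minutes, it might leave only about half the untreated activity, making full protection look poor.

Each schedule needs an ANGPTL3-free partner that receives the same heparin at the same moment and is read simultaneously. He should then report 1 − (sample slope / partner slope). One shared heparin control won't do, because exposure times differ. The effect's size is not firmly established, but comparing the partners with untreated enzyme will measure it.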